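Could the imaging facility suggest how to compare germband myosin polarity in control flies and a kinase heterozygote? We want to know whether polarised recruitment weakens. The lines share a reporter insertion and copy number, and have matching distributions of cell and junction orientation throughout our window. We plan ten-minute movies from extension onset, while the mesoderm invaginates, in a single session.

Day-to-day laser drift, the usual concern, won't arise within your single session.

Comparing genotypes on a derived score does invite another question, since an accompanying trait can create the apparent difference. Fungus-infected Arabidopsis families can look resistant by height, probably just because they develop quickly. In embryos, a tissue-wide pull can line up myosin-rich junctions with the dorsoventral axis, so projected polarity climbs without recruitment. Reports are mixed, and it needs checking wherever orientations differ.

Yours match, so alignment gives neither line an advantage, and standard projection is appropriate. Segment the junctions, subtract background, and project each cell's myosin polarity onto the anteroposterior axis. Average within each embryo, align the time courses at extension onset, and compare genotypes with embryos as replicates.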